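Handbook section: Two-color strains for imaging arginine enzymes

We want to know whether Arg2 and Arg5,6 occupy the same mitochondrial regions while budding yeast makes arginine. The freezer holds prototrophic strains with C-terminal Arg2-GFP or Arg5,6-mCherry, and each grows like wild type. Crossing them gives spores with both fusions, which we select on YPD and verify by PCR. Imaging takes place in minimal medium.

Treat the two-color strain as an arginine auxotroph until it passes these steps. C-terminal tags that are harmless separately can block this pathway together. Cleavage of Arg5,6 should leave the kinase that binds Arg2 untagged, but that does not protect the pair.

1. Gather untagged, single-tagged and double-tagged strains in every background you will image, because genotype can change which pair fails.
2. Wash the cells, because YPD supplies arginine and conceals the defect.
3. Spot tenfold dilutions from OD 0.5 on YPD, minimal medium, and minimal medium with 1 mM arginine. This is the decisive step. If only the double fails on minimal medium and arginine rescues it, arginine synthesis is impaired.
4. Count doublings in liquid minimal medium as log2(final OD / starting OD), then redilute and count again. Reserves might fund one or two doublings.
5. Repeat with independent spores to check that any defect follows both tags.
6. If the pair fails, image the singles separately, or move or change a tag and retest. Feeding arginine leaves the defect and represses the pathway.

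The evidence is limited to plates in one background, so our fusions may behave differently.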